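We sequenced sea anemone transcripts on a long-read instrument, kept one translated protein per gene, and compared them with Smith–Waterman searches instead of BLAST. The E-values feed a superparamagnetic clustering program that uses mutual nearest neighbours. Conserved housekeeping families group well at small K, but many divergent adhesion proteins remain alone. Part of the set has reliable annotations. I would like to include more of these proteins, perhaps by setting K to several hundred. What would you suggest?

Protein families differ in density, so a K large enough to connect divergent relatives also gives tight families links beyond their boundaries. Your sequencer and aligner do not change that. A complete rerun could place adhesion proteins well while spoiling housekeeping assignments, so secure the tight groups first.

Keep pairs with E at most 0.1 and use d = −1/log10(E). At K=2, scan temperature until everything melts. Freeze every cluster that melts without breaking into two or more groups of at least three, and represent it by the member with the lowest summed distance to the others. Run the representatives and unassigned proteins at K=6, repeating at 20, 64 and all neighbours. Representatives retain their first assignment for scoring.

Check coverage and annotation errors against fixed-K runs after each round, and stop when additions become too inaccurate. Early mistakes will stay frozen. There is only limited evidence on how errors divide between old and new members, so score shared, gained and lost proteins separately before blaming any group.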